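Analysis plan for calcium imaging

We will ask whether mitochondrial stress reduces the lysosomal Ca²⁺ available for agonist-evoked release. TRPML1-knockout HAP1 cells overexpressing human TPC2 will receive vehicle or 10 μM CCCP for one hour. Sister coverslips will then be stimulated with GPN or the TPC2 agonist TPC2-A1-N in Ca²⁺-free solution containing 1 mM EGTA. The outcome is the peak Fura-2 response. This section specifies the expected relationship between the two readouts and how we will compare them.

An agonist peak depends on channel opening as well as on stored Ca²⁺. Where oxidants sensitize TRPML1, that peak can consequently grow while the GPN response shrinks. Our cells lack TRPML1, and TPC2 is not activated by oxidants, so we will use the ordinary expectation that a smaller store gives a smaller agonist response. For each probe, we will subtract baseline and divide the CCCP peak by its same-day vehicle peak. Parallel decreases will be reported as consistent with reduced store content, with GPN treated as an approximate measure.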